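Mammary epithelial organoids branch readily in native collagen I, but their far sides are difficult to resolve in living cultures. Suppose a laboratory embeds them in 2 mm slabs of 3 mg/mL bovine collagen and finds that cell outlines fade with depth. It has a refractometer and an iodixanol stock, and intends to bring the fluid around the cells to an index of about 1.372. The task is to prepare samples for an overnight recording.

Let the collagen set completely before it meets any iodixanol. Native collagen becomes solid by forming fibrils, and even 3% iodixanol can block this process at 37°C. A mixture made up at the imaging concentration should therefore be expected to remain liquid. The triple helix survives, and dialysis restores the ability to gel, but that is an impractical rescue for a sample containing organoids.

Soaking a finished gel avoids the assembly problem, although its effect on existing fibrils is uncertain. The procedure therefore includes a pilot.

1. Prepare three cell-free samples. Leave one untreated, soak one after setting as described below, and premix one with iodixanol. Compare them by tilting or rheometry, because index matching reduces cloudiness on its own. Proceed if the soaked slab remains intact overnight.
2. Neutralize fresh collagen on ice at 1x salt. Add organoids suspended in iodixanol-free medium, and cast as thinly as they allow.
3. Warm to 37°C for 30–60 minutes, until the slab is cloudy and does not flow.
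4. Estimate the bath composition from index = 1.335 + 0.0016 × percent iodixanol. A target of 1.372 calls for about 23% w/v. Make this medium isotonic and lay it over the slab.
5. Change the bath two or three times, since water from the gel dilutes it. Equilibration time is roughly thickness squared divided by diffusivity, so allow about four hours for 2 mm, or one hour for 1 mm.
6. Adjust the concentration using the refractometer and the sharpness of deep cell outlines.
7. Check viability and normal outgrowth, then record with iodixanol still in the bath. Plain medium would wash it out.

Where a sample must already be matched as it solidifies, as in light-based printing, use a covalently cured resin such as norbornene-modified collagen with thiolated gelatin. That product cannot be assumed to be fibrillar.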